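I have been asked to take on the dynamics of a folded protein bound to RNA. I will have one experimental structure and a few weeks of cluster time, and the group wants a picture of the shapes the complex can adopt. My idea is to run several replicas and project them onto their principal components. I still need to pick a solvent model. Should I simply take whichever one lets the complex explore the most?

An unraveling protein spreads across principal components just as a well-sampled one does. Polarizable O3P with ff19SB/OL3 disorganizes some RNA-bound proteins within hundreds of nanoseconds, long loops and termini first, so breadth cannot be my criterion. I need fixed-charge water. Even OPC breaks some intricate RNA folds and the L1 stalk interface in microsecond runs. I'll therefore start with ff14SB/OL3 in SPC/E and compare any OPC replicas against it, tracking native protein, interface and RNA tertiary contacts throughout. Repeated, lasting losses unique to OPC I'll inspect as probable damage.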